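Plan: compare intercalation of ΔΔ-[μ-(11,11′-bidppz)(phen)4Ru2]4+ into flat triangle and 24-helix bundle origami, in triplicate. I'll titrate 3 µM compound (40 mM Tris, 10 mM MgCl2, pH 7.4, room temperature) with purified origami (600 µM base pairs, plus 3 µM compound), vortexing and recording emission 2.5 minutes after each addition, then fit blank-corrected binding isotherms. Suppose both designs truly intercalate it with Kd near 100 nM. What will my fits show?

A Kd tells you where binding ends up, but your readings also depend on how fast it gets there. This compound is a threading intercalator. To place its bridging ligand between base pairs, it must pass a bulky Ru(phen)2 unit through the duplex, which requires transient base-pair opening. It first associates rapidly with the DNA surface, where it emits weakly, and becomes bright mainly after threading shields the bridge from water.

For your wait to suffice, threading would need a half-time of about 30 seconds or less. In mixed-sequence DNA it takes hours even at elevated temperature, and days or longer at room temperature. Your 10 mM magnesium also stabilizes the duplex, so I would not count on the buffer closing that gap. The entire titration will probably sample only a small fraction of the reaction in either design.

Restricted access inside the 24-helix bundle could slow it further, but the threading barrier applies to the flat triangle too. Meanwhile, AT-rich stretches, unpaired scaffold, nicks and leftover staples may provide a few faster sites. With so little overall signal, these could dominate the apparent difference between designs.

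Your fits will therefore not recover 100 nM. Expect weak emission that creeps upward with added DNA and elapsed time, giving poorly constrained fits or apparent weak binding and low capacity for both designs. You could wrongly conclude that neither intercalates the compound. Instead, prepare separate samples at each ratio and follow them to a stable plateau, for example at 45–50 °C for a day or longer, including ordinary duplex DNA as a positive control and checking origami integrity by gel. The result will reflect that incubation temperature. Also lower the compound towards a few hundred nanomolar if signal permits, because 3 µM is thirty times the Kd and mainly measures stoichiometry.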